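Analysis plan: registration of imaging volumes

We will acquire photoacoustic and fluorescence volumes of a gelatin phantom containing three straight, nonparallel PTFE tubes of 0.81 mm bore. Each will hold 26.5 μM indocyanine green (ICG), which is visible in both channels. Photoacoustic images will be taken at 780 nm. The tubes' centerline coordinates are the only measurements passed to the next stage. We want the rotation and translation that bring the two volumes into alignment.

Suitability of the markers. In PTFE of this bore, ICG has a ring-shaped photoacoustic cross-section. Its spectrum also lies roughly 20 nm to the red of its cuvette spectrum, with two bands of more similar height. This matters when a tube supplies an unmixing reference or is used to judge wavelength calibration, and such work calls for copper and nickel sulfate tubes alongside. Our analysis uses position alone. A concentric ring has the same center as a filled disc, and a spectral shift does not move the tube's axis.

Procedure. We will segment each tube in both volumes and locate the center of its outer outline in successive cross-sections. A straight line will be fitted through each set of centers. We will then solve for the rigid transformation that minimizes the squared distances between corresponding lines, and report the root mean square residual in millimeters.

Decision. The ICG tubes will be used as prepared, and registration will proceed without sulfate standards or spectral correction.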